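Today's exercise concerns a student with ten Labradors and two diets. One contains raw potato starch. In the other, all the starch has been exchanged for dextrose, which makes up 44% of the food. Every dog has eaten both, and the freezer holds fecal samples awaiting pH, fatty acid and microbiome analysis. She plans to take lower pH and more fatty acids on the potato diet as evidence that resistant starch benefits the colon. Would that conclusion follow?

She could get exactly that pattern even if potato starch did nothing. Dextrose at this level can give dogs diarrhea, probably by osmosis, and the resulting feces have higher pH, fewer short-chain fatty acids and a different bacterial community. Meanwhile, well-tolerated foods with modestly different resistant starch contents can look almost identical.

Before thawing anything, she should open the kennel log. Experience is mixed across labs, so her own dogs must settle whether this happened. She should list intake, weight change and stool scores by diet, looking for 3.5 to 4 on a scale from liquid at 1 to hard at 5, and then measure fecal dry matter. Dividing wet acid concentrations by the dry matter fraction handles the extra water, but leaves the other effects of illness.

If the control produced diarrhea, she has one tolerated diet and nothing to compare it with. She must report that the resistant starch effect cannot be determined. A repeat needs several potato starch levels and a digestible-starch control piloted for tolerance.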